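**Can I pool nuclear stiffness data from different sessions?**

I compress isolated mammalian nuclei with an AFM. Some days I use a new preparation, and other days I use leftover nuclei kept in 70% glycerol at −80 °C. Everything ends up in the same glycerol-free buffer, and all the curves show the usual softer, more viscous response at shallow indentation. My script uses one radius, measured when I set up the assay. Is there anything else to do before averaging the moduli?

**Best answer**

Separate the fresh sessions from the thawed ones. Your leftovers may have lost over half their volume, with width down by about a quarter and height by a third, and returning them to buffer need not undo that. The depth dependence you describe can survive shrinkage, so it won't warn you.

Next, drop the shared radius. For each nucleus, R is half the average of its long and short axes, and h is the gap between AFM contact on its top and on the neighbouring substrate. Refit with an adhesive two-plate model, taking the contact radius as √(R(2R − h)).

Keep the groups apart even after refitting, and plot modulus against size at a common indentation and frequency. Small nuclei tend to read stiffer, and shrinkage on this scale might double the apparent modulus, though that is extrapolated from differences between cell lines.

The evidence is narrow, so check your own system. Divide one isolation, then size and compress at least 20 nuclei fresh and 20 after storage, at your normal delay after thawing.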